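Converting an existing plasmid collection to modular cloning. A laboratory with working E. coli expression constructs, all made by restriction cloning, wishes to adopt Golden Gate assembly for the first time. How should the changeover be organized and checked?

Adopt one published standard, such as CIDAR MoClo or your collaborators' system, and convert constructs only as projects need them. Keep the originals as controls.

First, screen the sequences for internal BsaI and BbsI sites. Remove these by silent mutation or synthesis, retesting any altered promoters or RBSs. Clone each reusable part into an entry vector, sequence it, and record its overhangs in a shared inventory.

Pilot with two or three familiar constructs. Combine about 40 fmol of each plasmid with BsaI and T4 ligase in ligase buffer, run 30 cycles of 37°C and 16°C for three minutes each, and finish at 60°C for five minutes. Use a destination vector with a visible dropout marker and a different resistance.

Confirm by whole plasmid sequencing, then compare expression with the originals, since junction scars near the RBS can change it. Scars just upstream of short promoters can too, sometimes tenfold, because RNA polymerase contacts that DNA. Check each promoter behind every overhang you will use. If expression shifts too far, restore its original upstream sequence, or screen random 36-base spacers there for one matching the original level.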